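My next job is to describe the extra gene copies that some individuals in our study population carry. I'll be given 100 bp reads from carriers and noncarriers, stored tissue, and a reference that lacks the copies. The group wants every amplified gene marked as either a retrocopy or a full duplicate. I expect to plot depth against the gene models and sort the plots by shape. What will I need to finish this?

The plots will locate amplified sequence, but I can't trust their shape to name it. A full duplicate can show peaks over the exons alone. Perhaps its introns differ too much for short reads to align, though that idea hasn't been tested directly.

The main thing to request, then, is long-read sequencing. It should use tissue from the individuals already sequenced, in case the mix of copies varies between them. I need noncarriers as well, since they may have duplicates too.

I'll make one alignment with BLASR and compare intron depth after scaling each sample to its genome-wide mean. If I stopped there, I could miss a real retrocopy, so I'll make another with splice-aware GMAP and inspect the exon junctions. I expect that one to drop most ordinary genomic reads, so I'll keep both.

Carrier excess throughout the gene gets marked "intron-containing." Excess only in directly joined exons gets "retrocopy." Intron excess with direct joins gets "mixture." Anything I can't resolve goes back to the group as "exons amplified."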